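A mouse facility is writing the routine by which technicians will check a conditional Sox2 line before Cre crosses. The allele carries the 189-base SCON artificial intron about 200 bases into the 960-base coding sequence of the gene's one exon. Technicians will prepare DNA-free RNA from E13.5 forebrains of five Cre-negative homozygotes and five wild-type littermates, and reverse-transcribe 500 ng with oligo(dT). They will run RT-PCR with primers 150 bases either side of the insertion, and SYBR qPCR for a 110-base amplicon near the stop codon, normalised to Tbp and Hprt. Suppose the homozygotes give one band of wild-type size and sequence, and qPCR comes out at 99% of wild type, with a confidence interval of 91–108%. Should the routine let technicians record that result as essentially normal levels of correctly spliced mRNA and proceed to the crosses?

The concern is that qPCR near the stop codon counts Sox2 transcripts whether or not they are correctly spliced, so 99% could conceal faulty RNA. A transcript that retained the intron would give a product of about 489 bases beside the normal 300. PCR favours the shorter product, but both amplify readily, so a single band argues against substantial retention. Use of a nearby cryptic splice site would change the size or sequence, and neither changed.

Faulty transcripts might instead be degraded before extraction and never reach the gel. That loss would lower the qPCR value, however, and the interval allows a shortfall of only about 9%. Transcripts polyadenylated within the insert would be copied by oligo(dT) but lack the downstream amplicon, so they too would register as a deficit. If feedback had made up either loss, the level of correct message would still be normal, which is all the record claims.

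Splicing to a distant acceptor could remove a flanking primer site while sparing the qPCR target. That would require a cryptic site to compete substantially with the intron's own nearby acceptor, which the sequence shows to be working accurately. Nothing here suggests that it does.

At the measurement stage, genomic DNA could mimic cDNA from a single-exon gene, but the RNA is DNA-free, and homozygote DNA would give the longer band. Homozygotes also have no wild-type allele to supply the normal product, so it must come from splicing of the engineered one. Matched tissue, littermate controls and two reference genes make a normalisation error that exactly cancels a real loss unlikely.

Each assay therefore covers the main blind spot of the other, and confidence in the combined reading is high. The routine should let technicians record essentially normal levels of correctly spliced mRNA and proceed to the crosses.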